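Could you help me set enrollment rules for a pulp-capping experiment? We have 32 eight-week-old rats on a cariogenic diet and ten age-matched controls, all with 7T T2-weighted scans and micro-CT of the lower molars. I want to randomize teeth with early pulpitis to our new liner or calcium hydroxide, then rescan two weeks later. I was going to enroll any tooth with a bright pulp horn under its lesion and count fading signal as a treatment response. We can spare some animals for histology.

Enroll by lesion depth and spread of signal beyond the horn, and drop fading as your definition of success. Horns are bright in nearly all sound molars at this age and look similar under moderate caries, so your rule could enroll uninflamed teeth. Severe inflammation at an exposure looks dark, so your worst outcomes could count as cures.

1. Stage lesions on micro-CT as middle-third dentin, inner-third dentin or exposed, and randomize within stage. Keep any scans from before six weeks separate, since apices may be open.

2. Map normal horn brightness in controls at both scan ages, reserving some teeth for checking.

3. Read adjacent slices. Record horn-only brightness as indistinguishable from normal. Unexposed teeth with brightness extending through the coronal pulp are your best candidates. Put exposures with a dark zone in a separate severe group.

4. Divide maximum pulp intensity beneath the lesion by maximum deep masseter intensity in the same slice. Maxima resist accidental inclusion of dentin. Keep the region local so bright neighboring pulp cannot hide a dark zone, and confirm muscle stability with T2 maps. Use this ratio to document darkening, and do not expect it to rise as inflammation advances.

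5. For a numerical entry rule, try the fraction of coronal pulp above a muscle-normalized threshold, taking the threshold and normal range from controls. This measure is unvalidated, so check that your reserved sound teeth stay negative.

6. Before enrolling, compare scans with histology in the spare animals. CD43- and CD68-positive cells should be absent from sound horns, follow the spreading brightness and accumulate in dark zones, where you should also expect MMP9.

The evidence is limited to small groups of male rats of one strain, and diagnostic accuracy is unknown. Confirm treatment response histologically. If your question must concern early pulpitis, enroll middle-third lesions by micro-CT and make histology the endpoint.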